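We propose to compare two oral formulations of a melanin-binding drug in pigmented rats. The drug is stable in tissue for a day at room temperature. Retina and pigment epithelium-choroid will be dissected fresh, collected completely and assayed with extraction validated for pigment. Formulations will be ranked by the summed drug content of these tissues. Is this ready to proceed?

Degradation during dissection is the obvious concern, but your stability figure disposes of it.

I also considered your use of untreated tissue for a difficult separation. Investigators often pass up helpful processing because they underestimate how much signal survives it. In pigmented rat eyes, 90 minutes in 10% formalin appears to spare most drug while reducing the pigment carryover that inflates retinal values. Passing that up matters, however, only if the conclusion depends on which layer holds the drug.

Yours depends on the sum. Pigment may well travel with the retina, but whatever one tube gains, the other loses, and the ranking cannot change. Dissect fresh, assay both tissues and add their contents as proposed.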